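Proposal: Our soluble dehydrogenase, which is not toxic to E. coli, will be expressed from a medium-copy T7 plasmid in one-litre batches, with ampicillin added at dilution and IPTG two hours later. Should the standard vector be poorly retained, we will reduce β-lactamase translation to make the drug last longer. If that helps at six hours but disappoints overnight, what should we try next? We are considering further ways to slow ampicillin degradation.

Review: Product toxicity is the first thing most people would blame, but you have excluded it.

I am more concerned that each step of this plan treats the partial success of the last as proof of its rationale. A modification can help through a side effect that its designer never intended. Further effort then goes into strengthening the intended effect, which may have been idle all along.

You intend to conserve ampicillin, and as a side effect you will relieve carriers of making so much enzyme. A better six-hour result would look like evidence for the former, and you could spend months building on it. In this kind of culture, however, the improvement is about as large with no ampicillin present. Relief of burden is the more probable explanation, though not an established one. Overnight loss is also to be expected, since weakening the marker only postpones the takeover by plasmid-free cells.

Your next experiment should therefore remove the antibiotic. Run the standard and weakened vectors side by side, with and without ampicillin and with and without IPTG. Determine the carrier fraction at induction, at intervals of a few hours, and the following day. If the weakened vector's advantage fades without the drug, you have evidence for longer selection. If it remains, stop crediting selection for it, and try an earlier harvest. A stable or replenished antibiotic may still help, but propose that as a new question with its own drug-free control.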